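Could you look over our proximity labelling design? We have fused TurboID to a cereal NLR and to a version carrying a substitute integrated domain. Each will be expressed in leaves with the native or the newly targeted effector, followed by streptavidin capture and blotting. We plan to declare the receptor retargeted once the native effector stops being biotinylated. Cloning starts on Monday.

That criterion could reject a working receptor. The native effector may associate with the regions you kept and become labelled without binding the substitute domain or activating anything. On Monday, also clone a TurboID fusion with the domain removed and its neighbours joined. Test all three receptors against both effectors, since this behaviour is documented for very few NLRs. Labelling above background that survives removal does not require the domain. Check binding with purified domain, and declare retargeting when only the new effector triggers helper-dependent cell death through the chimera.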